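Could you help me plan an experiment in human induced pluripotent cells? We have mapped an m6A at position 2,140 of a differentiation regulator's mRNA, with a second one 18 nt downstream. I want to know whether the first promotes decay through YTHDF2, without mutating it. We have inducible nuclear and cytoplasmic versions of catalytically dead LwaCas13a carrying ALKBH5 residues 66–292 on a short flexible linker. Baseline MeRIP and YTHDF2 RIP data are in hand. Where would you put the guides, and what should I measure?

Put position 2,140 inside the stretch that the guide binds. This choice matters more than any other. You might expect a duplex to shield the base from ALKBH5, which prefers single-stranded substrates, but for your construct it is the neighbouring guides that tend to fail, even at 3 nt away. How the enzyme reaches a covered base is unknown. Disregard offsets recommended for full-length ALKBH5 on dCas13b, which reportedly reaches much farther.

1. Check that positions 2,126–2,153 are unique in the transcriptome, and take their reverse complement as your 28-nt spacer.

2. Try 2,121–2,148 and 2,129–2,156 too, as no optimal register is established. Add a flanking guide, expecting it to be negative. Support for the tight boundary is slim, and this will test it at your locus.

3. Choose the cytoplasmic construct for your decay question. Nuclear editing may lower methylation without raising the mRNA level.

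4. After about 24 hours of induction, run SELECT, in which m6A hinders probe elongation and ligation ahead of qPCR. Calculate ΔΔCt = (Ct at target − Ct at reference) in induced cells minus the same difference in uninduced cells. The reference is an unmethylated position on this mRNA. Values of 2^(−ΔΔCt) above 1 indicate demethylation. Take the strongest guide forward, and do not be surprised if half or more of the methylation remains.

5. Give position 2,158 its own SELECT assay, because you cannot assume it is spared. MeRIP will merge the two sites and may hide much of your edit.

6. Measure abundance and YTHDF2 RIP with the active editor, with the H204A inactive editor carrying the same guide, and with a non-targeting guide. Divide RIP signal by input. Your guide sits where YTHDF2 binds, so assign to demethylation only the drop exceeding that caused by H204A.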